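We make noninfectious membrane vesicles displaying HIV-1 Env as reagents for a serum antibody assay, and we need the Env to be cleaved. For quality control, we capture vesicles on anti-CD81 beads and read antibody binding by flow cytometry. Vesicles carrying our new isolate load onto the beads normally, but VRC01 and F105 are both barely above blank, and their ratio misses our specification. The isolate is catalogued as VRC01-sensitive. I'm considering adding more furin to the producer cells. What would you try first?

I would first find out whether processing needs fixing. Your specification depends entirely on access to the CD4 binding site. Glycan can obscure that site on plentiful, cleaved Env, and sensitivity in a neutralization assay won't exclude this.

Prepare beads with your new vesicles, Env-free vesicles, and vesicles bearing known cleaved and uncleaved Envs. Stain separate aliquots with 2G12 and PGT121 to learn how much Env is present, and pick whichever recognizes both your sample and the references. Titrate PGT151, F105, b6 and 39F on further aliquots. After subtracting the Env-free reading for every stain, divide each of those four by your chosen marker.

Let the references define high and low. Plenty of PGT151 binding with little from the other three argues for keeping the batch, even with negligible VRC01. High binding by those three indicates uncleaved or open Env. If only the marker binds, the question remains open.

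This approach has limited support, from cell-surface Env, so validate it on your vesicles. Immunoprecipitate with the marker antibody and blot beside the uncleaved reference. Consider extra furin if substantial gp160 remains.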